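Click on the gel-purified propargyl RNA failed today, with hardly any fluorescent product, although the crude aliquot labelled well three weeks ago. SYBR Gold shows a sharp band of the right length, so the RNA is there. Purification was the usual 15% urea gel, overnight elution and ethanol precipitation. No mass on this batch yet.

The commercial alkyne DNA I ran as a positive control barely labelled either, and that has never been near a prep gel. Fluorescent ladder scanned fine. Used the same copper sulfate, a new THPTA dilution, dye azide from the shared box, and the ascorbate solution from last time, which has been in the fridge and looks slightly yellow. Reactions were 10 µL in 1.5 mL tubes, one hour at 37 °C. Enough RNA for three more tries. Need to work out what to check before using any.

Oxidised ascorbate is my best bet, since it's old and yellow, and the failed DNA control points to the click conditions. I'll test on that DNA only, in parallel:

1. Compare old ascorbate with fresh from powder at 5 mM, added last to 0.5 mM copper premixed with 2.5 mM THPTA.
2. Use fresh ascorbate and remade THPTA, in case the dilution was wrong.
3. Use fresh ascorbate and another dye azide aliquot, since the shared one's history is unknown.

I'll use capped PCR tubes, because headspace oxygen consumes ascorbate. If everything fails, I'll replace all reagents together, including copper, and degas. Once the control labels well, I'll run one RNA reaction beside it. If only the RNA fails, I'll desalt to remove EDTA and get a mass before trying again.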